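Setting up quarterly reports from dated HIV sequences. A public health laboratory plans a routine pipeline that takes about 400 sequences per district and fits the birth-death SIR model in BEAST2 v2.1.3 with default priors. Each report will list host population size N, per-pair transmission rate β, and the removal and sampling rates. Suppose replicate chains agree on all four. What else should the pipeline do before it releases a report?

Add a separate stage for N and β, because agreement between chains does not make these two accurate. On idealized simulated epidemics, this version with its default priors overestimates N about fivefold and typically underestimates β about tenfold, even when the chains converge. Removal and sampling rates come out comparatively well.

For the new stage, use approximate Bayesian computation with a tree-shape kernel (kernel-ABC). It favors parameters whose simulated trees resemble yours, and on simulated data it recovers N and β much better.

1. Build a rooted, time-scaled maximum-likelihood tree for each district.
2. Set up a Markov chain over the model parameters with bounded uniform priors.
3. At each step, simulate ten trees from the proposed values and randomly prune them to the district's tip count.
4. Ladderize every tree, including the district's, and divide its branch lengths by their mean.
5. Score each simulated tree against the district tree with the normalized subset-tree kernel, using a decay of 0.35 and a branch-length tolerance of 2. Use the average score to accept or reject the proposal.
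6. Run about 10,000 steps, gradually lowering the separate acceptance tolerance from 0.02 to 0.01. Schedule generously, since each step is far slower than one in BEAST2.

Results differ between labs, so test for the bias before the pipeline goes live. Simulate several dated alignments resembling your district data with known N and β, analyze them with your production version and priors, and compare the estimates with the truth.

Neither method's accuracy on real HIV sequences is established, and the report template should say so. Configure that template to take N and β, with their intervals, from kernel-ABC, and removal and sampling rates from BEAST2.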